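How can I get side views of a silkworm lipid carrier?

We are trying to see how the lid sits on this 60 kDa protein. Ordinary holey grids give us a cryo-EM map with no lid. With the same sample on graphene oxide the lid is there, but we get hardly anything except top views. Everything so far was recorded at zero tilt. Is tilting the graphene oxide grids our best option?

Search your holey-grid data first, because a lidless majority can hide intact side views. Starting from all picks, including rejects, remove the dominant lidless classes and repeat 2D classification with more classes until no further complete views surface. Keep even small classes showing the lid and secondary structure; 3D classification may separate them less well. If their orientations complement the graphene oxide set, merge, deduplicate and refine. Evidence is slim, so check your intact yield. If side views are still missing, test a 30–35° tilt, which loses signal but sometimes improves maps at this size.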